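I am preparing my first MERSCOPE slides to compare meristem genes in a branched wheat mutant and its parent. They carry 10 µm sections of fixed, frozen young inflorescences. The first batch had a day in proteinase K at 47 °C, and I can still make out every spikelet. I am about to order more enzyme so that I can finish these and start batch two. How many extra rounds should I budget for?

You do not need any extra rounds on that evidence. You are probably seeing cell walls, which proteinase K cannot digest. Such sections can yield good transcript data without ever disappearing.

Move this batch into enzyme-free clearing buffer at 37 °C and run it after one to four days. That morning, inspect autofluorescence and give it a 3 hour photobleach if it is bright. Then stain with DAPI and PolyT and confirm that the stain took. Crisp nuclei against a subdued background are your signal to load, because background light is what obscures transcripts.

For batch two, get a baseline before adding probes. Image the DAPI channel at 10×, photobleach for 3–8 hours in 70% ethanol, and reimage with unchanged settings to confirm that the glow has faded. After hybridizing and embedding, repeat the single day of digestion, the hold and the final checks.

Longer digestion has not been shown to be harmful, and this schedule has not been optimized. Keep your images, and see whether the decoded runs show few blanks and markers in the right tissues.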